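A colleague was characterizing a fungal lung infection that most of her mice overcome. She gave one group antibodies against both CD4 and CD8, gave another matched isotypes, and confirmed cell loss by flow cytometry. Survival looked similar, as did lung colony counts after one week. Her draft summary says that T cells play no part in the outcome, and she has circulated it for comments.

The conclusion goes beyond the design. A partial T cell response can be more harmful than none, so either antibody alone might still reduce survival. The evidence for this comes from one immunodeficient viral model, and others differ, so test it directly with this fungus.

Repeat with isotype, each antibody alone and the pair, side by side, using enough mice to detect single-antibody effects. Apply corrected log-rank tests against control and between the paired and single treatments. Continue depletion through recovery, recording daily weights and survivors' late colony counts, because one-week counts can miss delayed clearance.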